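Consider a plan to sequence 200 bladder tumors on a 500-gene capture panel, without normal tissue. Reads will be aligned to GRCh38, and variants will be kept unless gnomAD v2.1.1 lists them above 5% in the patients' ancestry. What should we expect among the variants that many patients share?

The usual reading is that shared survivors are somatic, but that assumes every common allele has a listed frequency.

Take an inherited allele with true frequency p. Under random mating, the expected number of carriers among N patients is N × [1 − (1 − p)²]. With p = 0.2 and N = 200, that is 72. The filter sees only the annotated frequency. If that field is blank, the allele passes in every carrier, and lowering the cutoff changes nothing.

Older gnomAD annotations can have such gaps in GRCh38 tumor-only exomes, although the direct evidence is one insertion. For a panel this is a risk, which you can check by annotating the same calls with both releases.

The method follows from needing better frequencies. Normalize the variants, annotate with v4.0 or later, and keep blanks distinct from zero. Take the highest ancestry-matched frequency across gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a local panel, and filter when it exceeds 0.05. Since extra removals are not necessarily germline, tag them instead of deleting them, and look up every widely shared survivor before calling it somatic.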